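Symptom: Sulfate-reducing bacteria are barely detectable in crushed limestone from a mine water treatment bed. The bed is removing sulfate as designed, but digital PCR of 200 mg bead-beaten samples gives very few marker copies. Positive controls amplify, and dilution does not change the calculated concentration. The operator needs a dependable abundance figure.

Most people would load more material, but even standard amounts of solids can waste more DNA than their attached bacteria yield.

Instead, seed replicate samples with known quantities of intact gram-positive and gram-negative cells. Rinse in phosphate buffer, remove the limestone (500×g, 10 minutes), and harvest cells from the liquid (10,000×g, 30 minutes). Lyse these with and without the limestone, and leave it out if it reduces the spike copies recovered.

This fix does not work in every laboratory, and retaining solids can benefit compost or sludge, so verify each bed material separately.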